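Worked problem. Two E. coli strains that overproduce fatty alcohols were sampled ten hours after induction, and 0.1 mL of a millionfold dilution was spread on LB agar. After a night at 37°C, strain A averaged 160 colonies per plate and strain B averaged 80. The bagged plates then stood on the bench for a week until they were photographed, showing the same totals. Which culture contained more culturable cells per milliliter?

Cells injured by their own product can keep forming colonies for about five days, with delays that differ between strains. When that happens, an overnight count confuses recovery speed with survival, and plates must be recounted until the totals level off. Here, a further week added no colonies, so the overnight counts were complete and the ordinary calculation applies.

Divide colonies by the volume plated times the dilution. Strain A gives 160 / (0.1 × 10⁻⁶) = 1.6 × 10⁹ CFU/mL, twice the 8 × 10⁸ CFU/mL of strain B.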